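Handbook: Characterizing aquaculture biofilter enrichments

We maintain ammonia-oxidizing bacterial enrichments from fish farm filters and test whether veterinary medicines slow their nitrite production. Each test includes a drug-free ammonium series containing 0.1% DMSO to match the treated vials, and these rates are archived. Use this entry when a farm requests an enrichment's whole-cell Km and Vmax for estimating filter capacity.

1. Measure the requested values without solvent. DMSO at 0.1% can take roughly a tenth to a third off both apparent parameters even when growth is normal, so archived controls may understate capacity.

2. Check each enrichment before using its archive. Evidence is mixed and rests on two cultured species, of which Nitrosospira multiformis looks more sensitive than Nitrosomonas europaea. Our communities may behave differently.

3. Halve four independent washed cultures and add 0.1% DMSO to one half of each. Pairing separates the solvent's effect from differences between cultures.

4. Run both halves to saturation at identical pH and temperature. Low-substrate rates barely move when both parameters fall, so the plateau is essential.

5. Fit every curve and calculate with-solvent to without-solvent ratios for Km and Vmax individually. The changes can cancel in Vmax/Km.

6. Exponentiate mean ± t × SD/√n of the log ratios. Accept archived controls only when both 95% intervals meet the agreed tolerance, because a nonsignificant difference may simply reflect noise.

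7. Send solvent-free means and intervals, specifying total ammonium or free ammonia. State solvent bias separately, since those intervals describe only precision.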